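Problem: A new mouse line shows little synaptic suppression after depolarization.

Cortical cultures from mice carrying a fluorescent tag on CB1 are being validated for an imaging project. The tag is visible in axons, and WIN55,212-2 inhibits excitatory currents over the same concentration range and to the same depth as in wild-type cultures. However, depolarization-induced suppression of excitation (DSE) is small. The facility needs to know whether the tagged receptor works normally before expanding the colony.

Measure responses to 2-AG and THC before approving the line. A receptor too impaired to support DSE can still yield a normal WIN curve, down to the EC50. This probably happens because WIN is efficacious enough to work through a small share of the receptors. THC, a partial agonist, has little such margin, and applied 2-AG tests the natural ligand without requiring its synthesis.

1. Prepare tagged and wild-type cultures in parallel. Keep stimulation at 0.1 Hz, because higher rates reduce partial agonist inhibition.
2. Build 2-AG curves from about 0.1 to 10 µM, widening the range until both genotypes level off. The control EC50 should be roughly 0.4 µM.
3. Build THC curves from about 0.01 to 1 µM, and include WIN under matching conditions.
4. Convert each response to percent inhibition with 100 × (1 − drug amplitude/baseline amplitude). Compare the EC50s and maxima of logistic fits. Where responses are too small for fitting, analyze shared concentrations by two-way ANOVA.
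5. Follow up a weak 2-AG response by retesting a submaximal concentration with 1 µM JZL184 to stop breakdown. Confirm that the blocker lengthens DSE. If the gap remains, accelerated degradation is unlikely.
6. Look for a broader Gi/o defect with the adenosine A1 agonists capadenoson (partial, 30 nM) and cyclopentyladenosine (full, 10 nM).

If 2-AG and THC both underperform, record the line as having reduced CB1 function. These recordings cannot distinguish fewer receptors from altered coupling to particular ligands. If all three cannabinoids match wild type, investigate endocannabinoid supply. Validate inhibitory synapses on their own, as their often greater CB1 content may protect them.

This advice rests on sparse culture evidence, and not every laboratory sees the same pattern. Confirm any split between agonists in independent platings of your own.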